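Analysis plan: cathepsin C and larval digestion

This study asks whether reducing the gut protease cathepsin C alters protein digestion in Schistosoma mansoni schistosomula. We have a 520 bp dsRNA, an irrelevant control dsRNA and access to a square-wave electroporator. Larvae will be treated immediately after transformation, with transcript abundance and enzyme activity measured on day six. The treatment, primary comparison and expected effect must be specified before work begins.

Deliver the dsRNA by a continuous six-day soak at 30 µg/ml, with no pulse or washout. Make the primary comparison the within-batch ΔCt difference between target and control soaks, anticipating at least two cycles, or 75% knockdown.

Soaking normally surpasses that level for gut and tegument genes alike, probably because the larvae swallow dsRNA almost at once. Electroporating and then washing would deliver roughly 50% for tegument genes and just 0–15% for a gut enzyme. As published experience is inconsistent, verify this choice with a pulsed, washed pilot arm and its own control.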